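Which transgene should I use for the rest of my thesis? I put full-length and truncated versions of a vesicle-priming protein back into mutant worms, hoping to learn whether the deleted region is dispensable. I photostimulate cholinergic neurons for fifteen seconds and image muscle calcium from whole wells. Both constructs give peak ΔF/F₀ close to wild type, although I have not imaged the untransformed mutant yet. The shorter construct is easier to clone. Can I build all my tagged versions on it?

Best answer: Hold off, because your untransformed mutant may give that same peak. Animals with severely impaired priming can reach normal calcium maxima, probably because the muscle grows more excitable. Their defect shows when you keep driving the synapse and the signal drops away early. Fifteen seconds ends before that becomes visible, so even an inactive construct could pass your test.

Here is how I would decide.

1. Run wild type, the untransformed mutant and both transgenic lines together. Use roughly 1,000 worms per well and three or more independent replicates.
2. Take a baseline, then leave the blue light on for about two minutes. Expect pooled wild type to crest within 20 seconds and decline through the remainder.
3. Correct for the fluorescence offset from the blue light, and make sure worms grown without retinal show no response.
4. Divide every ΔF trace by its own peak. Subtract the wild-type curve from each of the others and look for negative values from around 20–25 seconds onward.
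5. Reduce each normalised trace to its late average, S. Start with 90–120 seconds, choose the window that best separates your two controls relative to their noise, and keep it fixed afterwards.
6. For each construct, calculate (S of transgenic − S of mutant)/(S of wild type − S of mutant). Values near one indicate restored endurance, and values near zero indicate none. If the controls do not separate clearly, this ratio is meaningless.
7. Look at raw amplitude and time to peak as well. A small or sluggish response can earn a flattering S.

Use the truncation only if it reproducibly improves on the mutant beyond control scatter and performs like the full-length version. This scoring scheme has not been validated, so check it on a new batch of controls. Before claiming that the region is dispensable for priming itself, get electrophysiology, because calcium trace shape cannot establish mechanism.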